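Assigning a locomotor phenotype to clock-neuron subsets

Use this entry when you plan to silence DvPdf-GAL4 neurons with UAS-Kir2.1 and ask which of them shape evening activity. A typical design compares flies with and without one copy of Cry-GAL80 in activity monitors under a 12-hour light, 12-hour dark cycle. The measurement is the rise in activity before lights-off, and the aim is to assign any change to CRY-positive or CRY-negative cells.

1. List the PDF-positive s-LNvs as targeted in both groups. They are generally considered CRY-positive, but DvPdf-GAL4 stays active in them with one Cry-GAL80 copy. The cells that lose expression are the fifth s-LNv and the single CRY-positive LNd. The reason for this difference is unresolved.

2. Prepare UAS-mCD8::GFP flies with your exact driver, GAL80 insertion and copy number, plus controls without GAL80. Results from other combinations cannot certify yours.

3. Stain for GFP and PDF, and image every group with identical, non-saturating settings. PDF distinguishes the s-LNvs in question from the fifth s-LNv, and saturation would conceal partial repression.

4. Score both cell bodies and projections. The evening-cell branches that disappear lie next to the persisting s-LNv dorsal projection, so the two are easily confused. Record the LNds as well, because the roughly three CRY-negative ones appear to stay labeled, though less certainly.

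5. Record surviving GFP as evidence of expression only. An antibody-amplified signal does not establish full expression or enough Kir2.1 to silence a cell.

6. If the PDF cells must be excluded, first try adding Pdf-GAL80, then image the combined genotype. That repressor works on this driver by itself. Accept two Cry-GAL80 copies as an alternative only if your images show that the signal is gone.

7. If Cry-GAL80 abolishes the phenotype, repeat the silencing with Pdf-GAL80 in its place. Partial repression in PDF neurons could otherwise explain the loss. A phenotype that survives Pdf-GAL80 and disappears with Cry-GAL80 points to the two CRY-positive evening cells.

8. If the phenotype survives Cry-GAL80, keep the PDF-positive s-LNvs among its possible sources, since they still express the driver's target. Assign it to CRY-negative neurons only after it persists in a genotype shown to lack expression in the PDF cells.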